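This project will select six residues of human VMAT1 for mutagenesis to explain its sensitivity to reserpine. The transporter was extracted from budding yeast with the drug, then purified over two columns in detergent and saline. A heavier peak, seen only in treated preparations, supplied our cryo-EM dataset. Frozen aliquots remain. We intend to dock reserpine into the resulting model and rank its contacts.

Residue selection will wait until occupancy is established. Even this nearly irreversible inhibitor can be missing after purification without it. Docking into an empty, lumen-facing transporter would still return poses, but would rank contacts in the wrong conformation.

1. We will model the existing map as empty and resting, adding ligand only if density requires it.

2. We will give a purified aliquot excess reserpine, at 100 µM, for two hours on ice and collect a second dataset. No gradient will be imposed, since stimulation by a gradient does not imply dependence on one.

3. We will identify the heavier peak by gel and by mass spectrometry searched against yeast proteins. Its drug dependence demonstrates neither a filled site nor a VMAT1 oligomer. A uniform host complex may be kept to aid alignment, provided comparison with partner-free structures shows no distortion.

4. We will choose mutations only from a map with clear ligand density.

Findings vary among groups and may not extend to VMAT1, so the analyst must compare both maps before ordering primers.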